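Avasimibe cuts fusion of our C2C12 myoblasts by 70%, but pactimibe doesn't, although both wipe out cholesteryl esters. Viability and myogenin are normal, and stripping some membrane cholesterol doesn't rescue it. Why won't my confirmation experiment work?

Your confirmation probably did work, and it suggests that avasimibe blocks fusion off target. Pactimibe shows that losing esters is insufficient, and the failed rescue argues against excess membrane cholesterol, although stripping can itself impair fusion.

My first suspect is glucosylceramide synthase, which avasimibe, unlike pactimibe, suppresses in activated T cells, altering membrane sphingolipids. This is unconfirmed in myoblasts, so look for a lower hexosylceramide/ceramide ratio and test whether the selective synthase inhibitor eliglustat, or Ugcg knockout, also blocks fusion. D-PDMP is too unselective to settle this.

Also titrate avasimibe and pactimibe from about 0.1 to 10 µM, measuring esters and fusion index together, and add a third inhibitor such as Sandoz 58-035. If esters disappear at avasimibe doses that spare fusion, ACAT is unlikely to be responsible. The decisive test is Soat1 knockout: if ester-free cells fuse and avasimibe still stops them, it has another target.

Less likely, pactimibe wears off between feeds, so replace it daily and measure esters during fusion. If they stay absent, drop avasimibe as evidence that fusion needs ACAT.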